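Soft agar assays are meant to reveal whether cancer cells can grow without attachment. Yet a line that normally does so can form almost no colonies after several days in low serum, even though the agar contains full serum. The cause is unknown. More generally, restoring a nutrient for a test does not necessarily restore the cells that went without it.

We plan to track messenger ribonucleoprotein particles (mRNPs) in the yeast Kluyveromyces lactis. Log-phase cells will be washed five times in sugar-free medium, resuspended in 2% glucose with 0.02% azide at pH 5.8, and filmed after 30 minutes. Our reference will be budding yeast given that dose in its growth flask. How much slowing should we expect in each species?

The final media agree, but only one sample passes through deprivation on the way, and cells can retain the effects after supplies return. The wash corresponds to the low-serum days, and the glucose with azide to the full-serum agar. The match is loose, since a wash lasts minutes, so the direction has to come from knowledge of yeast.

In budding yeast, washing first weakens azide's effect. Expect the reference to slow by about 60%, where washed cells would slow by about 30%. Differing cytosolic acidification may explain this. No figure can be promised for K. lactis, but if it behaves similarly, it will look misleadingly resistant.

Cross species with delivery. Divide each culture between direct addition and washing, add untreated and washed-then-refed controls at the same pH, and measure ATP and cytosolic pH alongside diffusion. This should show whether the wash matters in K. lactis. Compare the species only within one delivery route.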